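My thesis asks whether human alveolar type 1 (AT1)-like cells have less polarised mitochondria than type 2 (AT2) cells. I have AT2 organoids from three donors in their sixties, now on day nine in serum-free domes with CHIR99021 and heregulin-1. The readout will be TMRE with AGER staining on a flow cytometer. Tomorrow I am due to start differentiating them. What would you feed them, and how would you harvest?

Stay with your full expansion medium and simply add a LATS inhibitor, initially 10 µM TRULI, for seven days. AGER rises without the usual removal of CHIR99021 and growth factors. Combining removal with the inhibitor can make organoids unhealthy and so hard to disperse that TMRE reports harvest damage. Harvest in TrypLE at 37°C, pipetting and checking at four-minute intervals for up to thirty minutes, then wash and rewarm before loading. AT2 cells will remain, and most AGER-positive cells will be transitional. This readout needs local validation, so check live recovery and an uncoupler response first.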